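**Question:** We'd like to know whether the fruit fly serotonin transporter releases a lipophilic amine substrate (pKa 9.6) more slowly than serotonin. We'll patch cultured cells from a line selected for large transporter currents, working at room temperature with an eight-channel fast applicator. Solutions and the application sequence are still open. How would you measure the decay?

**Best answer:** Tiny currents are the usual obstacle, but your selected line deals with that. Think instead about where a fat-soluble compound goes while you apply it. Some ends up beyond the membrane, and its gradual return can imitate a slow departure from the binding site.

With the mammalian transporter, amines can enter in neutral form, leak out and rebind. Your fly protein could likewise seem to cling to something it releases promptly. That is only a suspicion, and labs report mixed results even for the mammalian protein, so check directly.

Plan on a pH 5.5 MES bath from the start, with the pipette at 7.2, first confirming that serotonin's current and Km hold up. Since acid leaves some permeation, a lingering current in buffer still proves little. Apply five to ten times Km for five seconds, then jump within 100 ms into either buffer or saturating blocker, having established that your blocker acts quickly enough on the fly protein.

Treat serotonin the same way. If rebinding explains everything, the blocker should close the gap completely. Consider slow release only for a gap that remains.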